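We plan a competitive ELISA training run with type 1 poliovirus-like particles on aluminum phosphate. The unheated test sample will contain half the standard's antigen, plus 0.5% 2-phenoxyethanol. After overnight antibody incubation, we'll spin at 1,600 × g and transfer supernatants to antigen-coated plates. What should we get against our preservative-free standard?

You might fear that cloudy adjuvant will spoil the optical readings, but your spin leaves it behind.

A soluble ingredient found only in the sample does reach the plate, and such extras can dampen detection. Enzymes used to detect an algal sugar polymer, for instance, can fail in concentrated culture medium, possibly inhibited by other polymers. The ingredient must actually disturb the assay, though. Thimerosal does, lowering the maximum signal and changing the slope, perhaps by harming coating antigen or antibody. It can inflate antigen estimates, so it calls for a reference containing it.

Your preservative is 2-phenoxyethanol, which causes no comparable distortion in this system at up to 1%. Use your usual standard, and share its plateaus and slope. Plot both series against the full-strength nominal concentration, and calculate 100 × standard EC50/sample EC50. Expect the sample's midpoint to be roughly doubled, giving about 50%.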